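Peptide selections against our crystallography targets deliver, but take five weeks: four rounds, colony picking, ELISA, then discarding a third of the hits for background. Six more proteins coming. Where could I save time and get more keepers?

I'd stop at two or three rounds and sequence the pools, with a no-target selection run alongside. Late rounds often reward fast growers and background binders, while sequencing reveals real families before they dominate. With quick sequencing turnaround, a shortlist in about two weeks is realistic.

Run all six proteins in parallel, ideally biotinylated and captured on magnetic beads. Start around 100 to 200 nM target, dropping to 20 to 50 nM, and go from about five washes to ten. Keep round one gentle, since anything lost there is gone. Overnight amplification allows a round every two days or so.

To cut background, preclear for 30 to 60 minutes on beads carrying an unrelated protein with the same tag. Alternate streptavidin with neutravidin and BSA with biotin-free casein, and block spare sites with biotin once the target is loaded. If your constructs allow it, eluting by tag cleavage leaves many bead binders behind. Check what your old rejects bound, as that tells you which of these changes matters most. If you use an antibody phagemid, its long tagged linker may make selective hydrophobic peptides stick to blocked wells, so retest one or two such rejects with just three alanines between peptide and p3.

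Barcode the starting library and every round, aiming for at least 100,000 reads per selected pool. Keep families that enrich on one protein and stay flat on the control and unrelated targets. Then order five to ten peptides per protein and test them by fluorescence polarization or SPR. Synthesis may become your slowest step, so book it early, and amidate the C terminus if that end was fused to the phage.

If sequencing is slow where you are, run pooled phage ELISAs and pick colonies from the first clearly positive round, testing supernatants against target and control together. Either way, freeze every output so a lagging target can have an extra round without starting over.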